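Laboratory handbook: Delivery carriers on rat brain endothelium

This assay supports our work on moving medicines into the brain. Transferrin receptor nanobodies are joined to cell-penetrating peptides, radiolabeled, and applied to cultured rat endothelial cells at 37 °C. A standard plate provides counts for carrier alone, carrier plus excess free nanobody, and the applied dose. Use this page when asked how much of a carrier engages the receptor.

1. Obtain closely matched cells lacking the rat receptor, and confirm its absence. Trace expression would distort the control.
2. Give both cell types carrier with and without free nanobody, keeping cell amount, doses, time and temperature equal. This step matters most: free nanobody can also suppress off-receptor binding, so competition on endothelium alone may exaggerate engagement.
3. Run labeled nanobody without peptide alongside. Nearly complete blocking and minimal control-cell binding show that the reagents work.
4. Wash with cold acid and express both fractions as percent of dose, because warm cells internalize carrier.
5. Compute engagement as the signal lost to competition on endothelium minus that lost on control cells. This discounts displaceable background. Include all four errors.
6. Compare the signals remaining after competition. If endothelium retains more, blocking may be incomplete or backgrounds unequal, so titrate on both and mark the value approximate.
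7. Repeat for every peptide and stereoisomer, since each alters the background.
8. Archive the control-cell loss, because the correction is unvalidated and based on scant evidence. If that loss is zero, subtract as usual. If it was never measured, describe binding only as "blockable."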